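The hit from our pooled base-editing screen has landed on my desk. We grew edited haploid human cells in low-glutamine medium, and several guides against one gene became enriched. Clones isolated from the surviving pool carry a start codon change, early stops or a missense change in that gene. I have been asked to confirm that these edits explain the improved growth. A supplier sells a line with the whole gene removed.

That line would tell me what complete absence does, and I have not established that our edits cause it. Translation might restart downstream, or an exon might be skipped. If the advantage depends on what remains, the purchased cells could grow worse in low glutamine even though the hit is real.

So I will recreate the sequenced changes individually at the endogenous locus in our parental cells, including the missense change and at least one apparent null. I will verify independent clones and put controls through the same handling.

Then I will grow parental cells, reconstructions and screen isolates together in the screen's exact medium and in complete medium. A deletion, ideally in our background, can run alongside. Glucose restriction or a nutrient stress reporter cannot replace this assay, since agreement there can hide opposite responses to low glutamine.

An edit that reproduces its isolate's growth is sufficient. I will equate it with deletion only if those also match in low glutamine. They may well match, but I have no reliable odds.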